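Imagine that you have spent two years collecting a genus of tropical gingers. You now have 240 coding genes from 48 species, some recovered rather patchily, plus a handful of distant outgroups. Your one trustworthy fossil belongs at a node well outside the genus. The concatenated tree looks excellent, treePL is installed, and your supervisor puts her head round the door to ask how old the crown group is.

Most of you would date the bootstrap trees and quote their interval. But every replicate came from the same processed matrix. Your date depends on crown depth relative to calibrated node depth, and different processing can move it by tens of percent with the backbone intact.

So align twice, once by codons. Filter each alignment at three sample-completeness levels, keeping the taxa that define those nodes. Hold the fossil constant, and repeat branch-length estimation, smoothing cross-validation and bootstrap dating. Give your supervisor that sensitivity range. We have too little evidence to predict which way your gingers will move.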